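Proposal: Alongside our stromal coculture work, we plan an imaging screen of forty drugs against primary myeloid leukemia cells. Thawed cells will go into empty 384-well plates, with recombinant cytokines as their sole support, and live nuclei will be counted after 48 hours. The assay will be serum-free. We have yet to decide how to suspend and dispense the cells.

Review: Delivering patient cells in serum-free medium resembles a troublesome step in coculture imaging. Where cells arrive on an established living layer, that layer can lift and spoil the counts. Leukemia cells in fresh medium sometimes do this to stroma, by an unknown mechanism, which is why those screens use stroma-conditioned medium.

That failure requires a layer to lift, however, and these wells start empty. The ordinary method is therefore appropriate. Wash the thawed cells, count the viable ones, and suspend them in fresh serum-free medium with the cytokines. Keep the suspension mixed while dispensing, at a density that leaves nuclei separable.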